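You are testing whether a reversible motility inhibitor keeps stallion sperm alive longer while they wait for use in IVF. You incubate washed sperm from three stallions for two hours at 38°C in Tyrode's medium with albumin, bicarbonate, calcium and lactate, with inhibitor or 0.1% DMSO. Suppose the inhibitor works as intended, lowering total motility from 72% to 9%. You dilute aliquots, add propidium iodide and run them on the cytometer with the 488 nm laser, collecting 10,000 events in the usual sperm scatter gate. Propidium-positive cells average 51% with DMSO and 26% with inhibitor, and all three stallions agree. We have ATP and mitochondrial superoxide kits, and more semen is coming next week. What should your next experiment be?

The apparent result is that the inhibitor halves death. Yet the DMSO sample is 72% motile and 51% propidium-positive. Swimming sperm should have intact membranes, so no more than about 28% should stain. Those two measurements are unlikely to describe the same population.

The cytometer reports the fluorescent fraction of particles that reach the laser and fall inside the sperm gate. That fraction rises when dead cells accumulate, but also when live cells disappear. In albumin, bicarbonate and calcium, live stallion sperm can stick together head to head, and swimming promotes the necessary collisions. Clumps would settle or leave the gate, enriching the remaining singles for dead cells. An inhibitor could prevent this without saving any sperm, and collecting a fixed 10,000 events would conceal the loss.

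The arithmetic fits. Starting with 26 dead cells per hundred, losing about two thirds of the live ones gives 51% positive. The inhibitor's 26% is also close to the control's 28% immotile fraction.

Other explanations fit less well. DMSO toxicity at 0.1% should also reduce motility. Dye quenching by the inhibitor would not explain excessive staining in controls. Dilution damage remains possible, although both arms are handled alike. Agreement among three stallions cannot exclude a systematic counting bias, and ATP or superoxide could change simply because the tails stop beating.

Next week I would repeat the incubation and score propidium staining by fluorescence microscopy, counting every head, including those in clumps, in the same diluted samples used for cytometry. My one added check would be counting beads, to see whether live singles vanish without a matching rise in dead ones. The kits can wait. I am fairly confident that the present difference overstates protection, and expect it to shrink substantially, though agglutination remains a prediction until it is seen.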